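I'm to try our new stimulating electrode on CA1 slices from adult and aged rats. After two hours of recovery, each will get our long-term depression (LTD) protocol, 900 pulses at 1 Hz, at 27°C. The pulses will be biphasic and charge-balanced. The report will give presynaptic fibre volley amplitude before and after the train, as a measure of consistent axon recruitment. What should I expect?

Charge building up at the tip would be the usual concern, but balanced pulses minimise that. I also notice two ages facing one early test, an arrangement in which a response that is merely overdue gets recorded as missing. For that to mislead me, the late response must contribute to my answer.

It would if I were measuring LTD, which needs hours after slicing, and more in aged rats. Comparing that capacity calls for trains at 5–7 hours, with both groups on a plateau. My slices may well show no depression at all.

But the volley comes from axons firing, before transmission, whereas LTD weakens the synaptic response that follows. Its presence or absence can't change my verdict. With a sound electrode I expect essentially unchanged volleys at both ages. I'll keep the two-hour recovery, take ten minutes of baseline, run the train and compare amplitudes.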